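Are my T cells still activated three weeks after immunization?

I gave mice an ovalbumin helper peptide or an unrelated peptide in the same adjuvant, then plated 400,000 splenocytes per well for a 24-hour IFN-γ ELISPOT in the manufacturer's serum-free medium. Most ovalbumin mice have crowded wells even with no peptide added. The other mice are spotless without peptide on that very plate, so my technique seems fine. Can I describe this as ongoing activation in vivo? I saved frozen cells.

The manufacturer's serum-free medium is what catches my eye. It may contain proteins that trigger your ovalbumin-primed cells while leaving differently primed neighbors untouched, so you can't make that claim yet.

Thaw both groups and assay each sample simultaneously in that medium and in base RPMI with no serum or added protein. Splenocytes tolerate this for 24 hours. Use no peptide, irrelevant peptide and the immunizing peptide in each. If crowding recurs only in the original medium and RPMI retains the peptide-specific increase, report medium-dependent background and use RPMI for everyone.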